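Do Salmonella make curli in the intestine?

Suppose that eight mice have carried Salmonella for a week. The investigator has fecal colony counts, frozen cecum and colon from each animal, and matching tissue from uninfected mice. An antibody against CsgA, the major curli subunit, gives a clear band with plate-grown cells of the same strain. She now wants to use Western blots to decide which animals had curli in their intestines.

Put the insoluble tissue fraction through three complete rounds of formic acid, freezing and lyophilization. One round usually breaks up curli from a plate, but it can leave essentially all detectable tissue curli too large to enter the gel. A positive mouse then shows no monomer. Shielding by debris is a possible, unproven explanation.

Allow a little over three days, and include the cecum, which often gives stronger bands.

1. Grind the tissue under liquid nitrogen. Boil 50 mg in 500 µL of SDS sample buffer for 10 minutes.
2. Centrifuge at 25,000 × g for 5 minutes and wash the pellet twice with 500 µL of water.
3. Working in a fume hood, suspend it in 500 µL of 90% formic acid. Freeze everything at −80°C for 1 hour and lyophilize for 24 hours in acid-compatible equipment.
4. Perform step 3 twice more, using fresh acid.
5. Take up the residue in 50 µL of 1× SDS sample buffer and centrifuge at 25,000 × g for 2 minutes.
6. Immediately load 20 µL of unboiled supernatant on a 5% stacking, 12% resolving gel, beside acid-treated purified curli.
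7. Transfer with the stacking gel and wells attached, and probe for CsgA.

Released CsgA appears as monomer at about 15–17 kDa and dimer at about twice that. If only the well stains, treat the material further before scoring it. Identically processed tissue from uninfected mice, and ideally from mice carrying a curli-deficient mutant, shows whether bands and well staining are specific. A good standard cannot prove that treatment was sufficient, since purified fibers may dissociate more easily.

Read negatives alongside the colony counts, because sparse colonization can escape detection. The evidence for this procedure is limited and qualitative, and three rounds may not release everything. You can check by giving equal aliquots zero, one and three rounds and watching for signal to move from well to bands.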